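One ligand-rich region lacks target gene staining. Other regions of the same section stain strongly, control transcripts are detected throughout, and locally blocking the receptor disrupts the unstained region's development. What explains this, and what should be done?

Most likely the region is responding, but your target gene doesn't report the pathway there. Targets depend on tissue-specific cofactors and repressors. Your controls argue against failed staining or degraded RNA, but don't show that this gene can respond in that region. In the late chick tailbud, for example, RARβ stains weakly despite active retinoic acid signalling, which Crabp2 reveals, possibly because its response elements differ.

The other possibilities, in order, are these:

- Signalling happened earlier, or in a pulse. Stain a time series spanning the period when blockade has its effect.
- The receptor uses another downstream branch. Check that branch's effector, and whether inhibiting it reproduces the defect.
- The requirement is indirect. The region makes ligand, its neighbours respond and support it, and your block reaches them. Map the spread of inhibition, or restrict it genetically.
- The block has off-target effects. Confirm it with an independent reagent or a rescue.

The quickest test, where the pathway allows it, is to stain for its immediate effector, such as phospho-SMAD or phospho-ERK, with and without a one to two hour receptor block. Use the strongly stained regions as internal controls, and check receptor expression on adjacent sections.

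Effector signal that disappears with blockade means the region is responding and you need another target. Try feedback genes and targets with different response elements first, or compare RNA from dissected blocked and control regions after four to six hours. Keep those whose staining in that region falls with blockade. If the effector is absent at every stage, remove the receptor in marked clones to see which cells need it. Meanwhile, describe the region as negative for that target, without calling it inactive.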